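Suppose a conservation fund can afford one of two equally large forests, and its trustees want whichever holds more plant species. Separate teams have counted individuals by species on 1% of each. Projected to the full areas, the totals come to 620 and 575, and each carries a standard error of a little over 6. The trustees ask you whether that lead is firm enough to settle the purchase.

It looks decisive, but errors that small match √(α ln 2), where α is logseries diversity. Fisher's count variance stops growing there and knows nothing of the unsurveyed 99%. Expect errors three to five times bigger.

So, for each forest, take the s species seen and U inferred, and compute U + (U/α − X + x)²α/(s/α − x). Here x is n/(n + α) for n counted individuals, and X is its whole-forest equivalent. Add both variances and take the square root. You get roughly 30, so even granting the logseries, a 45-species lead does not establish which forest is richer.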